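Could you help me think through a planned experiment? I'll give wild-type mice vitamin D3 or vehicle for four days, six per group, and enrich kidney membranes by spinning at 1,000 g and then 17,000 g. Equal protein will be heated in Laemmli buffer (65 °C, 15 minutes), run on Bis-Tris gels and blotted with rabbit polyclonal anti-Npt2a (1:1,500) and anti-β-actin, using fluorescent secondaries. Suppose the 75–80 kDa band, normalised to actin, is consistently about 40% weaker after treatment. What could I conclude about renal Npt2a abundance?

My first question is whether the band really is Npt2a, since a polyclonal antibody could recognise Npt2c, which runs at a similar size. However, 75–80 kDa fits mature glycosylated Npt2a, it is much the more abundant of the two in mouse kidney, and these antibodies are usually raised against terminal peptides that differ between them. For another protein to explain the whole decrease, it would have to supply at least 40% of the control signal and then vanish. That seems unlikely, and a constant background would instead make me underestimate the fall. Knockout kidney would confirm specificity, but I wouldn't make the interpretation wait for it.

I also consider whether preparation could create the difference. The 17,000 g pellet is a crude membrane fraction, so transporter moved into light vesicles could partly escape recovery. Internalised Npt2a is largely sent to lysosomes for degradation, though, so a large hidden pool after four days is improbable. Both groups receive the same moderate heating, and equal protein loading would expose any actin shift large enough to explain the result.

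I would conclude that vitamin D3 treatment lowered Npt2a protein in the kidney membrane fraction by roughly 40% relative to vehicle, most likely reflecting a real fall in renal abundance. That is physiologically plausible, since vitamin D can raise FGF23, which downregulates Npt2a. The blot alone would not establish that mechanism or show how much phosphate transport changed.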